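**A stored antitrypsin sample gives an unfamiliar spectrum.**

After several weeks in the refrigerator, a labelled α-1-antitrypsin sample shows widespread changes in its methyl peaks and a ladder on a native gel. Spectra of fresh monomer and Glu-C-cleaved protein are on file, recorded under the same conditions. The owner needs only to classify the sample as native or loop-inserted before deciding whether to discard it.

Most people would first overlay the three spectra, and that is correct here. A Glu-C reference misleads when small local differences are read as polymer contacts or strain, because its inserted strand is four residues short and nearby methyls move by up to about 0.3 ppm. Such work needs chymotrypsin cleavage at P1–P1′. This owner only wants to tell native from inserted protein, and those patterns differ throughout the molecule. Use the spectra on file, see which overall pattern the sample follows, and replace the stock if it has converted.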